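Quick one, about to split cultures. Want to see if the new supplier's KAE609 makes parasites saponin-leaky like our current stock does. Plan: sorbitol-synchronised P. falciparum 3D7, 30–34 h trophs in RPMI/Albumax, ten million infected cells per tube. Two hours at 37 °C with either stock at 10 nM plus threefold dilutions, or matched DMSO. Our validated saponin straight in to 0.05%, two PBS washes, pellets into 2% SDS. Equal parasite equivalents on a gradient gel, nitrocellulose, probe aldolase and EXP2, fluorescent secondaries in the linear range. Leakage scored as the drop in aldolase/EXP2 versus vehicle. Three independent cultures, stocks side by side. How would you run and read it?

I'll start with where each protein should end up. Saponin opens the red cell and vacuolar membranes but largely spares the cholesterol-poor parasite plasma membrane. KAE609 inhibits PfATP4, raising sodium and making that membrane accumulate cholesterol. Saponin can then release soluble aldolase into the discarded washes, while membrane-associated EXP2 stays in the pellet, so the ratio should fall.

Could EXP2 be lost too, given that it sits in the vacuolar membrane? Saponin at this strength mainly perforates membranes, so EXP2 should still sediment, and 2% SDS should recover it. Losing whole parasites during washing removes both markers and largely cancels out. Loading parasite equivalents also avoids the distortion of loading equal protein from leaky cells. Some aldolase may remain bound, but that would set the same floor for both stocks.

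Albumax could bind some drug or saponin, but your saponin is validated and both stocks meet the same medium. Adding it directly also avoids a drug washout during which sensitivity could reverse. Two hours leaves little time for stage drift or major changes in protein abundance. Drug-induced swelling might rupture some parasites before saponin arrives, which would matter for a new mechanistic claim, but hardly undermines a comparison with an established stock. Finally, 10 nM alone could saturate the response and hide a weaker batch, but the threefold dilutions should cross the responsive range, which I roughly place around a nanomolar.

I would go ahead as planned, and I'm fairly confident the risk of a misleading comparison is low. Read aldolase/EXP2 against each culture's vehicle and compare the paired curves. Similar depth and midpoint would support equivalent activity in this assay, while a consistent rightward shift would suggest less active compound in the new stock. If your current stock gives no drop, that run is uninformative.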